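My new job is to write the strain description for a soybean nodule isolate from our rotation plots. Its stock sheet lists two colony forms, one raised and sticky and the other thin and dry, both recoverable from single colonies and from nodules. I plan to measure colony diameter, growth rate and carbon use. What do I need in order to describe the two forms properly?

I should vortex single colonies in buffered sodium deoxycholate for five minutes at maximum speed, then see whether their descendants breed true and differ genetically. The stock sheet tempts me to write "dimorphic", but two separate bacteria can persist through exactly those steps. My carbon-use profile would then combine two organisms.

First I need a dilute concentration that both forms survive, or I could poison one and believe I had purified the other. I'll restreak part of each colony untreated and vortex half the remainder in plain buffer. The detergent procedure has succeeded before, but I don't know that the detergent is essential.

I'll give the dilution plates at least a week, replate several colonies of each form, and run BOX-PCR. If they keep splitting, I'll write "purity unresolved". To claim dimorphism, I would need genetically matching forms from one microscopically verified cell. If I get stable lines with repeatably different fingerprints, I'll identify both, measure each afresh, and write two descriptions.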